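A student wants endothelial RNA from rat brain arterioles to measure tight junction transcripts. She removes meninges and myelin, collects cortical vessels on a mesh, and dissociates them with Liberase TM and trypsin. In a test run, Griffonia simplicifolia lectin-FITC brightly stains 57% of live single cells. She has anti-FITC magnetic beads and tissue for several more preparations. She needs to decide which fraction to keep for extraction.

**1. The natural first move is to keep the lectin-binding cells. Would that give her endothelial RNA?**

It would probably give her mostly smooth muscle RNA. Although this lectin marks endothelium in mouse brain, in rat arterioles digested this way it labels vascular smooth muscle and leaves CD31-positive endothelium unstained. The cells she wants would run into the waste, and low tight junction expression would merely reflect collecting the wrong population.

**2. How should she obtain the right fraction?**

She should keep the arterioles retained on a 10 µm mesh apart from the filtrate, which carries capillary pericytes and parenchymal cells. After dissociation, she should stain an aliquot with lectin-FITC, anti-CD31-PE, a viability dye and anti-CD11b in another color to exclude microglia and perivascular macrophages. She should expect separate lectin-positive and CD31-positive populations. Substantial overlap would mean that the lectin alone cannot identify smooth muscle.

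For her RNA, she should sort live, single, CD31-positive, CD11b-negative cells. If she also wants smooth muscle for comparison, she can label another portion with PE antibodies against both CD31 and CD11b, deplete with anti-PE beads, and capture the remaining lectin-stained cells with her anti-FITC beads. The PE-positive fraction includes myeloid cells, so it cannot serve as pure endothelium.

**3. What must she verify before interpreting expression?**

Evidence for this pattern is limited and results differ between laboratories, so she should check identity by quantitative RT-PCR. Relative to whole cortex and the PE-positive fraction, the lectin fraction should be enriched for Acta2 and Myh11 and depleted of endothelial, myeloid, glial and neuronal markers. Her CD31-sorted cells should be enriched for endothelial markers. Until then, the 57% remains "lectin-positive cells, presumptive vascular smooth muscle." Changing the lectin, enzymes or disease model calls for another co-stain.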